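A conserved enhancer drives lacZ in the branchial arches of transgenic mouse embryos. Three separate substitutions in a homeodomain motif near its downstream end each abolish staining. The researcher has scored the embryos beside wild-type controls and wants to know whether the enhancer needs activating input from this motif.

**What should she compare first?**

She should compare the substitutions with nested truncations removing the motif's neighborhood. All three substitutions might cause local damage that disables an otherwise functional remainder.

**What if a truncation still stains?**

She should invert 50–80 bp around the motif, with and without a substitution, varying the breakpoints. Staining in both versions supports disruption, although precedent is thin.

**Can she then dismiss an activator?**

No, especially without rescue, because truncation might also remove a repressor. She should mutate neighbors alone and with the substitution. Increased or restored staining suggests repression.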